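When saline and painful formalin tag similar numbers of neurons in a mouse's amygdala, it is tempting to conclude that the region barely responds to formalin. But if the tagging drug is given early, it also captures cells excited by handling and the needle. The control injection is a stimulus too.

Likewise, an anti-infective may seem feeble beside its solvent, because DMSO with polyethylene glycol can itself curb bacteria and inflammation in mice, leaving less disease to treat. Each treatment is being judged against something that already moves the readout in the same direction.

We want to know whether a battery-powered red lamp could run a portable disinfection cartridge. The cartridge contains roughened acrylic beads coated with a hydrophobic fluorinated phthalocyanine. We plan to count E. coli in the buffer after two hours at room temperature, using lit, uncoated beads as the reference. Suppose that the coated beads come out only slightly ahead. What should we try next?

A narrow lead over a single reference has two possible explanations, since an active reference closes the gap as surely as a weak treatment does. The uncoated beads occupy the position of the saline injection and the solvent. They can withdraw a large share of the cells from the liquid, probably by adhesion, and so an adequate lamp could be rejected.

The remedy differs, however. Treated mice also receive the needle or the solvent, so one delays tagging or changes the vehicle. Coated beads may not share the background at all. Despite its hydrophobicity, the fluorinated layer can nearly eliminate the loss seen on rough acrylic, making the subtraction understate killing.

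Evidence for this is limited, so before buying a stronger lamp, repeat the test with both kinds of bead, lit and dark, at least three times each. Estimate killing as the extra log reduction that light produces on coated beads, less any extra that it produces on bare ones, and judge the lamp on that figure.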